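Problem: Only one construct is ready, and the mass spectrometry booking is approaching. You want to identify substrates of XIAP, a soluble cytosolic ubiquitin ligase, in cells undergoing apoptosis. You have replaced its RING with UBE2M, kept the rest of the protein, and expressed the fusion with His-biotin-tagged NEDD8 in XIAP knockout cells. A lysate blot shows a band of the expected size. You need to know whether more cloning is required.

Diagnosis: The standard design suits this ligase. Extra cloning is called for when an E3 crosses the membrane several times. A RING deletion that retains such a membrane region can be expressed yet transfer almost no NEDD8, so short cytosolic fragments should be built alongside it. XIAP is soluble and has no membrane region to remove. Its BIR domains bind its partners, and trimming them could cost you substrates.

Action: Continue with the construct you have.

1. Run the usual pilot, with unfused XIAP as the baseline. Blot for total tagged NEDD8 conjugates and check modification of a known partner, such as SMAC, under your apoptotic conditions.
2. Once transfer is confirmed, scale up. Include unfused UBE2M to reveal labeling that does not depend on XIAP.
3. Purify the conjugates on nickel resin and then on streptavidin, and submit them for mass spectrometry.
4. Look for established partners among the hits, and confirm new candidates with intact XIAP through binding tests and denaturing ubiquitination assays.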